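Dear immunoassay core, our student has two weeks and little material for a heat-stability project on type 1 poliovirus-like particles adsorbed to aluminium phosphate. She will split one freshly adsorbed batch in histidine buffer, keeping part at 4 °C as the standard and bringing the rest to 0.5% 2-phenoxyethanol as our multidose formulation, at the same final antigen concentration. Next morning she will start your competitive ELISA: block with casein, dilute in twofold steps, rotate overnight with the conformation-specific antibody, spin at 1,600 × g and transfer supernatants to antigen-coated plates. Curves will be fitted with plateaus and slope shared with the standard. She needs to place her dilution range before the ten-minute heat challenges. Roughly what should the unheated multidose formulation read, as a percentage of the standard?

The only intended difference between our samples is a night with 0.5% phenoxyethanol, so we should start with what that does to a particle sitting on aluminium phosphate. It meets a small, uncharged, mildly hydrophobic alcohol, which could loosen the capsid and favour the expanded form that our antibody presumably fails to recognise. Empty particles can be more fragile than virions, so that is possible. However, this concentration is routinely used in inactivated polio vaccines, where native antigen survives prolonged refrigeration. The preservative might lower the temperature at which our particles convert, but that gives us no good reason to predict a loss before heating.

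Could it release particles from the adjuvant? Free particles would stay in the supernatant with their bound antibody, which could alter the competition. But a neutral molecule should barely disturb electrostatic adsorption. Casein, being a phosphoprotein, is a more plausible competitor for the surface, and both samples receive it equally. Both also come from one batch at the same concentration, so adsorption losses and settling during the spin should match.

Next, the antibody spends a night with whatever preservative remains, and some travels onto the coated plate. If that weakened binding, we would see less signal and mistake it for more antigen. Antibodies generally tolerate these levels, though, and blocking and each twofold step reduce the exposure further. We therefore have little reason to expect a distorted curve, and sharing the slope and plateaus is reasonable for what should be the same antigen.

So we should expect about 100% of the standard, with roughly 80 to 120% as an assumed allowance for ordinary assay scatter. I am fairly confident of that, though less sure how the formulation will behave once heated. She should use the same dilution range as for the standard, centred on its midpoint, and hold the multidose portion at 4 °C beside it overnight so that storage temperature does not become a second difference.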